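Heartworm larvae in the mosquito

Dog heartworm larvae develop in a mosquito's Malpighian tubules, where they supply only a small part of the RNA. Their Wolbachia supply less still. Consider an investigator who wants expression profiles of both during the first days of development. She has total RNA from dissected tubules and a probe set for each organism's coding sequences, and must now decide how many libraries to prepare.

She should prepare two per sample, capturing the worm from poly(A)-selected RNA and Wolbachia from total RNA. A shared library is best reserved for limiting material, because rRNA can persist through capture. Although bacterial reads may be about 90% coding, only 20-30% of worm-mapped reads may be countable without selection, compared with roughly half with it. Scarce larvae fare worst and can require several times more sequencing.

Findings are not uniform across laboratories. Check the lowest-burden sample first, mapping all organisms jointly and preserving multimapping reads to reveal the ribosomal share.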